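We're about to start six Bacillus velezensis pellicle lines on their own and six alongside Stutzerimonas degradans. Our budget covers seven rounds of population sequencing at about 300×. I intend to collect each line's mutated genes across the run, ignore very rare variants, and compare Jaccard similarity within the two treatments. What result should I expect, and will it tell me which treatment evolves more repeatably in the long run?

A mutation detected in just one round adds its gene to your list as fully as a mutation that fixes. When that gene is unshared, it increases the union but not the intersection, and Jaccard similarity drops.

Expect your pooled monocultures to score lower, even with a 5% cumulative frequency cutoff. Expect removal of transients to raise both scores and leave the difference nonsignificant. Unshared transients probably make up more of the monoculture lists, though a real difference may remain.

Remove ancestral, synonymous and below-cutoff variants, then prepare lists from all remaining mutations and from those seen in at least two rounds, including fluctuating ones. Measure each treatment gap and test it by permuting whole lines. Tabulate transient-only genes and their recurrence against treatment, depth and batch, and check the effect of restoring high-frequency newcomers from round seven.

Show both results. A gap shrinking towards zero depended on transients, whereas an unchanged gap with a weaker test suggests less precision. Call one treatment more repeatable in the long run only if the persistent lists support it.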